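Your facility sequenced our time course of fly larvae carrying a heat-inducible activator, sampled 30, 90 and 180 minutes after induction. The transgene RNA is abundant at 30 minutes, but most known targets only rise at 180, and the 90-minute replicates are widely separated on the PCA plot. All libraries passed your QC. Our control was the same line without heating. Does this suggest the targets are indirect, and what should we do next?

No, the delay alone doesn't show that they are indirect. Heat shock suppresses normal transcription, splicing and translation, and the activator protein needs time to accumulate, so direct targets could rise late. The 90-minute scatter may reflect uneven recovery during a steep response.

- First, check intronic reads in your existing data for earlier target transcription, and see whether the 90-minute spread tracks heat shock genes, larval stage or batch.
- Add identically heated larvae lacking the transgene, because your control cannot separate the activator's effects from those of heat.
- Before sequencing again, run intron-specific qPCR and an activator western every 30 minutes, using tightly staged larvae. If you induced at 37 °C, also try 30 minutes at 35 °C, where normal transcription resumes sooner. Targets may rise earlier and more uniformly, but check that enough activator is made.

Transcription that closely follows the protein favors direct regulation, and binding shown by CUT&RUN or ChIP would strengthen that case.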